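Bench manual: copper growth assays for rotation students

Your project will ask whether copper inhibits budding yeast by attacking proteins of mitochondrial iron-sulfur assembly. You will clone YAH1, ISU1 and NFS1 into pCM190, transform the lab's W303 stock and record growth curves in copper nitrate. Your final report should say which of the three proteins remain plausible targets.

The natural first move is to keep whatever protects W303, but that loses Yah1.

1. Include BY4741, whose Hap1 defect permits Yah1 rescue, possibly by weakening mitochondria. Avoid antioxidant mutants, which can erase or reverse protection.
2. Compare against empty vector in yeast nitrogen base with 2% glucose, without doxycycline. About 0.6–1.1 mM copper slows BY4741 moderately.
3. Test partial loss-of-function alleles against wild-type W303 at about 0.7–1 mM, because weakened Yah1 sensitizes even this host.
4. Measure protein damage, because pathway neighbors can rescue too.

Retain all three candidates until these checks are done.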